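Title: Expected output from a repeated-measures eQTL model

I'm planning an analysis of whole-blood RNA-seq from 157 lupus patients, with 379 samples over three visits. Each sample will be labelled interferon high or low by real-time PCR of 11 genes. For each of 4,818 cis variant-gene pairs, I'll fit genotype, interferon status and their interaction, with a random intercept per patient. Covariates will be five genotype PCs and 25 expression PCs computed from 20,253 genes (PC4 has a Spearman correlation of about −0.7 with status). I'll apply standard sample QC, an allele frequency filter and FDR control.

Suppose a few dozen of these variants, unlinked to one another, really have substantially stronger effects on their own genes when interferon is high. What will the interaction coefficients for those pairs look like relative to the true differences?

The step worth examining is the PC correction, since PC4 tracks interferon. It was developed on bulk expression panels, and relies on unwanted variation being shared across many genes while each cis effect is local and contributes almost nothing to any PC. Your samples should have those properties. Interferon moves many genes together, but each interaction depends on a different, unlinked genotype. A few dozen such patterns among 20,253 genes cannot form a leading component.

PC4 will therefore absorb much of the interferon main effect, while leaving the difference in genotype slopes. It shares roughly half its variance with status, which makes the status coefficient less precise, but has little correlation with the centred genotype-by-status term. Serious loss would require the PCs to track that product, as they might for a variant controlling a large trans programme.

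Mislabelling samples near the PCR cutoff could shrink the contrast, though an 11-gene score for such a strong signature should keep this modest.

Expect the interaction coefficients to have the correct sign and scatter around the true high-minus-low differences, with little systematic shrinkage and perhaps better precision thanks to the PCs. Those selected for passing FDR will tend to be somewhat overestimated. I would keep the model as planned, including PC4.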